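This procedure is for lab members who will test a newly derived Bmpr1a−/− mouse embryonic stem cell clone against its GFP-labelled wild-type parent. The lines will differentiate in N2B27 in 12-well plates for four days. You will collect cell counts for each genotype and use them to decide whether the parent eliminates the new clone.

1. **Plate 40,000 cells of each genotype per well.** Heavier seeding weakens elimination and can make the clone seem to escape.
2. **Plate monocultures at 80,000.** These show how the clone grows alone at equal density.
3. **On your first run, add totals of 40,000, 160,000 and 320,000.** Use triplicates and matched monocultures throughout. The density effect differs from lab to lab, so confirm it here.
4. **Replace N2B27 daily, without extra proline.** An additional 0.5 mM kills even wild-type cells grown alone.
5. **Count on days three and four.** Competition does not appear earlier.
6. **Divide mutant expansion (final/seeded) in coculture by that in monoculture.** Values under one indicate elimination.

Why crowding protects the mutants is unsettled. Proline represses the protective stress factor ATF4, and omitting proline prevents elimination. Dense cultures may use it up, but they might instead release signals that support losers or delay differentiation. The series cannot separate these explanations, and seeding lower helps under either.

Stay at 80,000 total unless another density gives clearer elimination with healthy monocultures.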